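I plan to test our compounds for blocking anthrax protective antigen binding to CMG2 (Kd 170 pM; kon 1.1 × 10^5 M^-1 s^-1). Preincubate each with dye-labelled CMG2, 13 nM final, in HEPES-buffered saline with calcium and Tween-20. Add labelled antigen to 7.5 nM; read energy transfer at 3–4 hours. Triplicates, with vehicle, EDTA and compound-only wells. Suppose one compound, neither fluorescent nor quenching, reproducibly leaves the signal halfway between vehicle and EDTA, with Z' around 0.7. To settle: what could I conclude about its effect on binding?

A halfway signal would mean that the compound roughly halves antigen–CMG2 complex formation, given the good assay window and lack of optical interference. Could such dilute proteins still be binding when I read the plate? At 13 nM CMG2, the initial rate constant is about 1.4 × 10^-3 s^-1, so half the antigen binds in roughly 10 minutes. Even as free CMG2 falls towards 5.5 nM, the half-time only lengthens to about 20 minutes. Vehicle wells will therefore be over 99% complete by 3 hours. The reading holds: the compound inhibits binding by about 50% at this concentration under these conditions, and a dose–response series will give its IC50.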